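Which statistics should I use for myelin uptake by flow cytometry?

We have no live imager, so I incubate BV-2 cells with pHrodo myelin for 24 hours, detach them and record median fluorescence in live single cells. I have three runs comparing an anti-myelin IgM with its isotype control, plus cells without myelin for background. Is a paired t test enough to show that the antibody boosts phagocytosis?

No test on those two groups can establish a boost, because neither measures basal uptake. Control IgM can itself reduce the 24-hour signal, and a cytometer will inherit that difference just as an imager would. If your control happened to halve uptake, an antibody with no activity would seem to double it.

Repeat the experiment this way:

1. Give cells myelin plus vehicle (V), control IgM (C) or test IgM (T) on each plate. Use matching, preservative-free buffers and, if possible, both antibodies at 20 and 80 µg/mL.
2. Include 0.5% serum that has not been heat-inactivated, since enhancement may need complement.
3. Harvest at 24 hours. If you can spare parallel wells, sample earlier too and integrate the time course. BV-2 groups may need over ten hours to diverge.
4. Subtract background and form T/V, C/V and T/C within each of at least three independent runs. Calculate a t interval on each set of log ratios and exponentiate. For a dose series, also test each antibody's vehicle-normalized slope against zero.
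5. Claim a boost only if the whole T/V interval exceeds 1. Call it specific if the T/C interval does too. When T/C alone passes, stimulation remains unproven, and C/V shows whether the control created the gap. Publish all three.

To check a positive result, confirm that it weakens with Fc blockade and disappears with unrelated membranes. Cytochalasin D verifies internalization only, since it also stops basal uptake. Measure CNPase in lysates with both controls, recalculating C/V because an early lysate may show no suppression.

The evidence for suppression rests on one laboratory and one control product, and the mechanism is unknown. If your C/V departs from 1, try another nonbinding IgM, and never borrow a correction factor.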